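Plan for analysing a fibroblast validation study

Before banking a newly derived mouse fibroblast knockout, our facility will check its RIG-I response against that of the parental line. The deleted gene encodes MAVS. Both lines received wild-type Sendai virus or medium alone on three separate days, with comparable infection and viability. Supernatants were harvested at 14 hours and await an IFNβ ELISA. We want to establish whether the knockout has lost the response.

Wild-type Sendai can give misleadingly normal interferon when the missing protein makes a partial or branch-specific contribution. MAVS, however, is the core adaptor through which RIG-I signals, and this virus readily reveals its loss. The existing samples are therefore sufficient.

We will read IFNβ from the standard curve, confirm induction over medium alone in parental cells, and compare genotypes within each day, treating days as replicates. Readings below the detection limit will be reported as such. If induction is consistently absent or nearly absent in the knockout, we will record loss of function and bank the line.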